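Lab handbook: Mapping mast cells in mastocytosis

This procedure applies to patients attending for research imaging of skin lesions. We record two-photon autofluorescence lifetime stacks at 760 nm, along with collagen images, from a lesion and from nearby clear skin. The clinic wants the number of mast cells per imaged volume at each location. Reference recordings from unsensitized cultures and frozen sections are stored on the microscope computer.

1. Assume that long-lifetime cells will be hardest to see. In living dermis, short-lifetime cells are around 2.5 to 2.7 times brighter, so counting only clear spots underestimates density.

2. Do not take settings from the reference recordings. The cultures have the opposite brightness order, and frozen sections greatly understate the gap.

3. Record both groups at matched depths in each location. Evidence in mastocytosis is sparse, and pigmentation or a site beyond the forearm may change the ratio.

4. Multiply the trial exposure by required photons / recorded photons, using the long-lifetime cells' binned counts at unchanged, safe power. They need almost three times as long as bright cells to collect equal counts.

5. Set the threshold to include faint, round cells in collagen gaps. Confirm that they are granular and about 10 µm across, because other cell types share their lifetimes.

6. Repeat a few stacks with more exposure and a lower threshold before reporting density. An increased long-lifetime share shows that the first count was incomplete.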